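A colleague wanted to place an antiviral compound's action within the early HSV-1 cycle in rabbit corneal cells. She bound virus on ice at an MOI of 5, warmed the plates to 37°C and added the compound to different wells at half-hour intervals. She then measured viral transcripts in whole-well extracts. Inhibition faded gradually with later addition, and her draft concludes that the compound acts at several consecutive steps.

A single sensitive step could give this curve too, because cells reach it at different times. Stricter entry control is unlikely to resolve that, as expression timing apparently diverges largely after nuclear delivery. She should repeat with a rapid, sustained shift from the cold to 39°C, the strongest way to narrow onset, and an MOI near 20, which helps timing even beyond saturation. She needs untreated infections and mocks at that temperature. The benefit is unconfirmed in rabbit cells, so she should first compare single-cell onset of a native gene at both temperatures.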